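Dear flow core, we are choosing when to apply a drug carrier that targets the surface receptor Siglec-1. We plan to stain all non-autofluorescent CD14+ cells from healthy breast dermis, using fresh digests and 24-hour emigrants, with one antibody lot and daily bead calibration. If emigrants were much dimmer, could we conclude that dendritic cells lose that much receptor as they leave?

Not from that design, because your two time points have different rules of entry. An average drifts whenever its contributors change. Pooled lung-function references, for example, predict surprisingly large volumes in the very old, probably because the ancestry mix changes with age.

Your digest includes CD1c− macrophages, which carry more Siglec-1 and can stay in the tissue while CD1c+ dendritic cells emigrate. Siglec-1 can really be lower on emigrants, but removing the brighter subset would exaggerate the fall. You would overrate fresh dendritic cells as targets.

Please add CD1c and compare CD14+CD1c+ cells in both preparations. Give each its own fluorescence-minus-one control and include dim positives, since CD1c slips slightly in culture. Keep Siglec-1 out of the gating, and report the digest's CD1c− cells separately. Not every lab sees this split, so also bring us a digest of the dermis left after migration. We will check whether CD1c− cells remain there and are rare in the medium.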